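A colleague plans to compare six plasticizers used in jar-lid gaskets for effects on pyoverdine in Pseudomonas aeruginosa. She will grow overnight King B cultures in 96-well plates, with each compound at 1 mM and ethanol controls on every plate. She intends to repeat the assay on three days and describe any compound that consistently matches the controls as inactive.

All three repeats use King B wells, so all could miss the same effect. In at least one strain, some plasticizers that appear inert there decrease pyoverdine by some 20–80% at 1 mM in M9 succinate flasks. She should regrow her negatives at that dose in that medium, shaking 5 mL per 50 mL Erlenmeyer flask. She should then compare supernatant A405/culture A580 with ethanol controls, checking both readings and cell-free blanks for droplet interference. I recommend adding this run and naming the dose, medium and vessel in every negative conclusion.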